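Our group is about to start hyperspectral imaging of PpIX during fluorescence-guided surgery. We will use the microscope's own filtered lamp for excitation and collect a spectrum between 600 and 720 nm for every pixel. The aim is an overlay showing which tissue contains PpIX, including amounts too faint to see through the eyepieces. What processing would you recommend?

Fit the whole spectrum, because summing a band around the peak mistakes reflections for signal and misses weak PpIX. Model each pixel as a·PpIX(λ), plus photoproduct spectra, plus b₀ + b₁(λ − 660)/60.

Leave the sign of b₁ open. It is tempting to force a decline to match autofluorescence, but the background can rise on the Pentero with Blue 400, and the extra freedom is cheap on any filtered-lamp microscope. Forbidding a real rise would probably inflate your errors and shrink faint signals. To compare background models on your instrument, add a weak PpIX spectrum to recorded blanks, including glints, and see which recovers it best.

Avoid a fixed concentration threshold, since the smallest detectable amount depends strongly on blood. Calculate s²(AᵀA)⁻¹ for each pixel, with s² the residual variance and A the design matrix, and take from it the 99.99% confidence half-width h of a. Draw pixels with a > h at opacity 1 − h/a. Leave the rest transparent, and label them "not detected" in the legend.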